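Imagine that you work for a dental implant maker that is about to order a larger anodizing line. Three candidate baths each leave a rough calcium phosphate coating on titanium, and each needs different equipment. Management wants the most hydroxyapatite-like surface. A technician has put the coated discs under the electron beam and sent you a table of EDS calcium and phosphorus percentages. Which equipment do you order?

Before you spend anything, ask which way those discs were facing. Looking down on a rough, layered coating can give you a Ca/P up to roughly half a unit above its cross-section value. That excess changes from bath to bath, so you could buy the wrong line.

Cut the discs, polish the sections flat, and scan at least three lines across each coating. Average only the outermost two micrometers, staying clear of resin, holes and underlying titania. Divide calcium by phosphorus in atomic percent and compare with 1.67. This approach is only lightly validated, so confirm your choice by diffraction before ordering.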